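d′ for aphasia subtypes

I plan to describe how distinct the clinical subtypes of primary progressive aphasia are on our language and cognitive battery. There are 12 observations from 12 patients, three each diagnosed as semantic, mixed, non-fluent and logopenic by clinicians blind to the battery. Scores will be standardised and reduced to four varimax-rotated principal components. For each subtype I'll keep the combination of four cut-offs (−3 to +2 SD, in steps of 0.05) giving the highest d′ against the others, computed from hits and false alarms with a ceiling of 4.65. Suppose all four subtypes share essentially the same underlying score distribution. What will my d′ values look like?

Each cut-off has 101 positions, giving about 100 million combinations, and the winner is scored on the same patients used to choose it. The search can place each boundary just beyond the three target patients, usually capturing all of them. An unrelated patient then has roughly a three-in-four chance of passing each cut-off, or about one in three of passing all four. That leaves around three false alarms among nine patients, and fewer if you can also choose each cut-off's direction.

Your ceiling implies that perfect rates are replaced by 0.99 and 0.01. Three hits with three false alarms then gives a d′ of about 2.8, one false alarm gives about 3.5, and none gives 4.65.

Your values will therefore look impressive, roughly 2.5 to 4.65, with some quite possibly at the ceiling, although the true separation is zero. They would not show that the subtypes are distinct. Repeat the whole search with shuffled diagnoses to obtain the chance distribution. Estimating real separability will need many more patients, with cut-offs tested on held-out cases.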